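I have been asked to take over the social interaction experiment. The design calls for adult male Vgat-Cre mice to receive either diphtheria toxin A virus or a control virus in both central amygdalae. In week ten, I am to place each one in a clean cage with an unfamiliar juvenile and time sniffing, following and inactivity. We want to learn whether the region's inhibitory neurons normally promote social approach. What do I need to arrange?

The timing worries me most. This ablation leaves essentially every male epileptic by two months, and more than a third are dead by four. Fresh cages are just where the seizures tend to occur, so I could log a mouse recovering from one as unsociable.

Before interpreting any sniffing times, I need film of both groups going into new cages at our normal testing hour. I will have the coded clips scored on the modified Racine scale, from facial movements at 1 through falling at 5 and death at 6, and go through any unexplained deaths. Quiet clips would reassure me only somewhat, given how sporadic the seizures are.

If there are seizure signs or odd motionless spells, my first move is synchronized video and EEG in a few mice per group, from transfer through the social test. I can then match inactivity to discharges and analyze with and without seizures and recovery. Even a leftover deficit might be due to chronic epilepsy.

I will book the cameras now, and describe any deficit in seizing mice as following an ablation that also causes epilepsy.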